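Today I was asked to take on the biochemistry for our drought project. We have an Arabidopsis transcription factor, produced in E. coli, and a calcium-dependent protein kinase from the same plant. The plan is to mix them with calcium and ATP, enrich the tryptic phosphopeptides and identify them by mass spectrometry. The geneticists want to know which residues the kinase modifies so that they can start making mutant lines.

I cannot assume the transcription factor starts out unphosphorylated. Bacterially produced substrates can show sites without added kinase, perhaps half the total, and these appear only in some runs. Labs differ on this, so I will check our batch. I will prepare at least three reactions with kinase and three without, all containing calcium and ATP, and digest, enrich and measure them identically. After comparing peak areas from every run, normalised to a spiked standard, I will give the geneticists only residues that rise reproducibly above the kinase-free controls.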